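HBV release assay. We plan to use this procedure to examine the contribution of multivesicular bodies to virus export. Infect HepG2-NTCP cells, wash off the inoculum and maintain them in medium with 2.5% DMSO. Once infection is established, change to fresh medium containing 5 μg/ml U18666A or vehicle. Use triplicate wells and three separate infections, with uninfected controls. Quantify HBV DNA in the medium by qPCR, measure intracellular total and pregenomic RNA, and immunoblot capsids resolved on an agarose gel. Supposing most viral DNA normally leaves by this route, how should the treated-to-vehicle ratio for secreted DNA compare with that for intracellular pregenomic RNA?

The two readouts sit on either side of the step you are perturbing. Pregenomic RNA is transcribed from cccDNA that is already established when you add the drug, whereas secreted DNA also requires packaging, reverse transcription and export. U18666A traps cholesterol in late endosomes and disturbs multivesicular body function, so it should act mainly downstream of the RNA. Adding it after infection also largely removes any effect on entry.

Sick cells could release less virus for nonspecific reasons. Your dose is roughly 12 μM, which is at the upper end of the usual range for cholesterol trafficking work, but confluent, DMSO-maintained HepG2 cells are likely to tolerate it for a few days. Toxicity severe enough to mimic a substantial export block should also reduce viral RNA and capsids per well, and you measure both. Cell lysis would tend to spill DNA-containing capsids into the medium, weakening the apparent block. Toxicity is therefore unlikely to create this pattern unnoticed.

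The qPCR also counts DNA from naked capsids and leftover inoculum, either of which could put a floor under the treated signal. To hide the effect, these would have to supply most of the DNA through a drug-insensitive route. Your supposition excludes that for newly exported DNA, while washing and the later medium change should leave little inoculum. They may make the reduction incomplete, but should not erase it.

I would expect the treated-to-vehicle ratio for secreted DNA to be clearly below one, and lower than the ratio for pregenomic RNA, which should stay near one. Total viral RNA should also change little, and intracellular capsids should be maintained or modestly increased. The size of the fall will depend on how completely the drug blocks the route, so it will not directly give the fraction of virus that normally uses it.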